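Dear student,

How much can you learn from breaking something? Immunologists deplete Sec22b to stop deliveries from the endoplasmic reticulum to engulfed material, and then measure antigen presentation. But the knockdown can also nearly erase a class of endosomes that presentation needs, possibly through misrouting. The customary organelle stains miss this, so the delivery route may receive undue credit.

An intervention can reach beyond its target, and controls reassure us only about what they examine. That brings me to your project.

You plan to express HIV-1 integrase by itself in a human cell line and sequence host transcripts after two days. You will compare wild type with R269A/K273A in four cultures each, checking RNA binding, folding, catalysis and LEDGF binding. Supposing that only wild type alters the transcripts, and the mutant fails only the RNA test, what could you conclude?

Your substitutions are the knockdown, and your checks are the customary stains. What goes unexamined is INI1/SMARCB1, a host regulator of transcription whose binding needs the same C-terminal residues as RNA. LEDGF attaches elsewhere. You could thus announce an effect of RNA binding that belongs partly or wholly to INI1.

Here the overlap is established: your mutant, like K264A/K266A, weakens both interactions to a similar degree. You could conclude only that this surface matters, which is also all that these mutants tell us about core maturation. Rescue helps to validate a knockdown, but restoring wild-type integrase would return both contacts together.

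Please measure binding to INI1 residues 183–304 beside TAR RNA, with W235F as a control that keeps both and W235E as one that loses both. Follow up by co-immunoprecipitating full-length integrase, and reserve the RNA claim until you have independent evidence or a mutant that separates the two.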